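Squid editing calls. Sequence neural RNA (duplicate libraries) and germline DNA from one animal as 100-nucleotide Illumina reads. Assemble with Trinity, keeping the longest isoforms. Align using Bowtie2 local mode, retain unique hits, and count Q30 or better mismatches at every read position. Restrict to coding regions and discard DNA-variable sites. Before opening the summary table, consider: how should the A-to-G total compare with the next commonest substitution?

ADAR converts adenosine to inosine, which is read as guanosine. With transcripts oriented by their open reading frames, editing therefore appears as A-to-G. Squid neural tissue edits coding sequence very heavily, at tens of thousands of sites.

The other eleven substitution classes mainly measure background. Using the same animal's DNA removes most inherited variants, while Q30 limits nominal base-calling error to one in a thousand, spread over three alternative bases. Some reverse-transcription errors and misaligned paralogues will remain.

Could counting every read position spoil the comparison? Random-hexamer mispriming and misalignment at splice differences concentrate false mismatches near read ends, and these can have high quality scores. That matters where true coding edits are scarce, as in mammals. Here, local alignment soft-clips many mismatched ends, and the surviving artefacts are distributed across substitution classes. To rival A-to-G, they would have to supply tens of thousands of convincing sites in one other class, which is implausible. They could make an individual weak call doubtful, but would not change the ranking.

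A-to-G should dominate the table in both libraries. As a rough estimate, expect tens of thousands of reproducible sites, around ten times the next commonest substitution or more.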